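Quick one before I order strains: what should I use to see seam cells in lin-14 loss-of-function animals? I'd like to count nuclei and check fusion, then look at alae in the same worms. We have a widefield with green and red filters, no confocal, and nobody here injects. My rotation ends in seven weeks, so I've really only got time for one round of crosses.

Order a strain carrying wIs78 from the CGC. It combines scm::GFP for seam nuclei with ajm-1::GFP for junctions, so one cross gets you both, and they are easy to distinguish on a widefield. Alae need no marker, just DIC at 63x or 100x. However, scm::GFP can nearly erase precocious alae in lin-42 nulls and might in lin-14, so cross SD1434 (elt-5::his-24::mCherry, red nuclei) in parallel as a backup.

Use lin-14(n179), which is temperature sensitive, so you can maintain it at 15°C and score at 25°C. Allow about three weeks after delivery:

1. Cross N2 males to each marker strain. Start your male stock while you wait for the order.
2. Cross fluorescent sons to lin-14 hermaphrodites and pick fluorescent L4 daughters.
3. Let those self, then single about 40 fluorescent F2s at 15°C. About one in twelve will be homozygous for both.
4. Test some of each brood at 25°C, keeping lines that are all fluorescent and mutant by vulva or sequencing. Don't select on alae.

Raise animals from eggs at 25°C beside marker-only and unmarked lin-14 controls. Score nuclei, fusion and alae (absent, partial or complete) in at least 20 early L4s each, staged by gonad because the mutant vulva is abnormal. If a marker shifts the alae, report those from unmarked mutants. If time gets tight, marker heterozygotes are fine with the same controls.

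If wIs78 is unavailable, cross JR667 (wIs51, also scm::GFP) and SU93 (jcIs1, junctions) to lin-14 in parallel and score them separately. SU93 rolls, which makes alae harder to follow.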